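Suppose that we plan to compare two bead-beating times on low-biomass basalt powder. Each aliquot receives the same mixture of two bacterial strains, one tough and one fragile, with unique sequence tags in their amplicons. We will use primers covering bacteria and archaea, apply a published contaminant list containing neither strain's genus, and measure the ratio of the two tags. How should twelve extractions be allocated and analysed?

Unequal ribosomal gene copy numbers might seem troublesome, but the same mixture enters both treatments, so that bias cancels. The filter raises a subtler issue, because it recognises only some forms of contamination, much as an antibody to one fly species' germ cell protein misses cells displaying another's. Mainly bacterial lists let methanogens from extraction pass as rock dwellers, and claiming residence requires controls that detect archaea.

Such reads may well survive here. However, the measurement is one tag's count divided by the other's. Archaeal reads belong to neither, and any change in the total affects both shares equally.

Keep the usual filter, assign six extractions at random to each time, and compare the mean log ratios.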